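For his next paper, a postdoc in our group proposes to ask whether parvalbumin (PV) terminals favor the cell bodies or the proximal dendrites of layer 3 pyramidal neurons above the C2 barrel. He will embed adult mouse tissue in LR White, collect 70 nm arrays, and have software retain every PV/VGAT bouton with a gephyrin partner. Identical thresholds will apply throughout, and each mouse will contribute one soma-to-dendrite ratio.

The gephyrin partner is the part I would change. Identical thresholds sound fair, but this marker performs differently in his two compartments. He can expect it to reject one somatic PV synapse in every three to five, and only about one dendritic synapse in ten. His ratios will run low, and averaging across mice won't remove that. LR White preserves antigens better, yet gephyrin-negative PV synapses still occur in it.

He should instead retain PV boutons that show synapsin, GAD and VGAT across at least two successive sections, with GABA-A receptor α1 right beside them on one section.

He also needs to learn what α1 overlooks, as it may have a bias of its own. With gephyrin and α1 switched off, he should sample about 100 PV/VGAT contacts from each compartment of these neurons, then switch them on and record the gaps in each. Rescoring after a channel shift will show how much pairing is accidental.

I support the project with that revised rule, and with gephyrin reported as a feature of the synapses counted.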